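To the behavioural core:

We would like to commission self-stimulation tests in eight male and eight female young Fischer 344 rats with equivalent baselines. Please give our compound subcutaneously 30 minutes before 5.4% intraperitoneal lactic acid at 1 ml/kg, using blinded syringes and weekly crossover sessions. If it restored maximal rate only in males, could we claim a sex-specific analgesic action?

From the core:

That comparison needs the injury to be equally reversible in both groups, which resting performance cannot tell you. A group pushed to the floor may show no benefit even from a working treatment. Here that could be your females, so the claim would be unsafe.

They can reach the males' degree of depression with just 1.8%. At 5.4%, they may almost cease responding and not be back to normal two weeks later. Evidence for that persistence is slight, its cause is unknown, and other laboratories report mixed findings.

We would first check ascending concentrations in each sex, omitting 5.4% in females, and match partial reductions in maximal rate. We would confirm original baselines before every retest, include ketoprofen at 3 mg/kg to check reversibility, and report each sex separately with its acid concentration.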